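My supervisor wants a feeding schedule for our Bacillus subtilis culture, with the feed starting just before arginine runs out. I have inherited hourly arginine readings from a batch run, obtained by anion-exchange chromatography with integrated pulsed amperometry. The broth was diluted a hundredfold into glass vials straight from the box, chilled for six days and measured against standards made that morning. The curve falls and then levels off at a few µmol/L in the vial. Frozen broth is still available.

Before I treat that plateau as leftover food, I need to know whether water would give it too. Unwashed glass produces a peak that elutes with arginine, which this column hardly retains. It can grow from under 1 µmol/L to two or three over a cold week, and morning standards miss that growth. Multiplied by my dilution, it could suggest a couple of hundred µmol/L in an exhausted culture, and I would feed too late. Adsorption is the wrong thing to assume here.

The size is poorly established, so I will inject water from the same vials, fresh and after six chilled days, with polypropylene alongside. Calling the apparent arginine b, I expect a bias of 100 × b/C percent at true in-vial concentration C. I need C above 20b to stay under 5%.

Then I will remeasure the frozen broth with everything in polypropylene, diluting late samples less while staying within the calibration. I will also check uninoculated medium and confirm any peak by another separation. The schedule will come from the new curve.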